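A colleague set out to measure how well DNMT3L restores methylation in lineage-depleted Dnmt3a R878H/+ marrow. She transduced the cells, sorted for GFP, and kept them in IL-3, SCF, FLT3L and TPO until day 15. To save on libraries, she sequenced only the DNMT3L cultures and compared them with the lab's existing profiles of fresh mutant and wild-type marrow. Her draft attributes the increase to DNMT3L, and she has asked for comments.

The treated cells spent fifteen days in cytokines with one good Dnmt3a allele, while the baseline cells were never cultured. R878H suppresses much of the normal enzyme's activity but leaves enough for partial remethylation with empty vector alone, probably because these conditions sustain DNMT3A expression. The draft therefore probably overstates what DNMT3L did.

She should sequence day-15 empty-vector cells from the same experiment, or repeat both arms together if none were saved. Keeping the regions defined in fresh marrow, she should report (treated − C)/(W − C), where C is that control and W is fresh wild type. The gain over C in percentage points belongs beside it, since even complete rescue may represent a modest gain.

Any repeat needs to be sized for this smaller difference. Without a pilot, she should allow for culture closing up to half of the original gap, which calls for about four times the replicates. That allowance is a guess from limited evidence, and her own control will test it. A Dnmt3a-null arm would also help, as it should change little with either empty vector or DNMT3L.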